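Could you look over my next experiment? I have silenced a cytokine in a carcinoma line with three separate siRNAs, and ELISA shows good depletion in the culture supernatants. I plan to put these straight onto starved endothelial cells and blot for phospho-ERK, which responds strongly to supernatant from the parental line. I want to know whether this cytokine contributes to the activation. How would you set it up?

Titrate the control-siRNA medium before you compare anything. Tumour medium can be so potent that leftover cytokine and other secreted factors probably keep ERK near its ceiling, making a good knockdown look ineffective.

1. Apply control medium neat and at 1:5, 1:20, 1:50 and 1:100, with plain serum-free medium as the baseline. Lyse at 5 minutes, and extend the series if the signal has not fallen.
2. Choose a dilution giving a response just below the plateau and well above baseline. Commit to it before starting independent replicates. If neat medium is already submaximal, use it neat.
3. Dilute control and knockdown media identically in serum-free medium, warm them, and replace the starvation medium completely.
4. Test for rescue by restoring the cytokine to its concentration in diluted control medium. Cross-check with a neutralising antibody and receptor blockade.

Expect any loss to be partial, since many factors activate ERK. Report the dilution alongside any neat result, because a contribution at one dose does not establish necessity at full strength.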